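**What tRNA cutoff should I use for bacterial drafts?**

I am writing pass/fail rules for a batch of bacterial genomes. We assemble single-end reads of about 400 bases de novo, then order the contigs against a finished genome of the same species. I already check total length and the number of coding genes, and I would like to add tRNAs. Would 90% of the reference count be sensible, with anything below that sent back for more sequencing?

That cutoff could fail every good assembly you have. Repeats longer than your reads break contigs, and ordering can discard the short pieces. Repetitive tRNA arrays commonly go missing altogether, along with most tRNAs inside rRNA operons, even when total length looks normal.

Run your predictor on the reference and calculate:

expected count ≈ total − tRNAs in rRNA operons − all tRNAs in repetitive tandem arrays about a read long or longer

Count each gene once, and do not keep one representative per array, because that still overshoots. The estimate is rough, since a few survive. Refine it against your contig breaks, then centre the window on the median of several trusted, identically processed drafts. Specify whether you scan all contigs or only the ordered sequence.

For E. coli K-12, expect about 46 of 86. A window of 39–53 is a reasonable start, but it is unvalidated and specific to this sort of pipeline.

Align outliers before resequencing. More of the same reads will not restore these genes, and contig number says more about depth.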